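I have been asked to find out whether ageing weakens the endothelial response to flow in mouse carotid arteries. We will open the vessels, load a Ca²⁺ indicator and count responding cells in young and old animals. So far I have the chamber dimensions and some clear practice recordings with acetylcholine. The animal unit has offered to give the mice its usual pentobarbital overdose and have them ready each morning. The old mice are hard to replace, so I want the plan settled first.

A recording from an excised artery can still carry the effect of the drug that killed the animal. In rat carotids, Pentoject almost abolishes flow-evoked Ca²⁺ signals despite washing, while Euthatal, also pentobarbital, spares them. The evidence is narrow and does not cover mice, so I must check for myself.

My practice recordings cannot settle this. Flow seems to make the endothelium release its own acetylcholine, and adding acetylcholine would skip that step. Treating both age groups alike is no protection either, since I could silence both and conclude that age does nothing.

I will request rising CO₂ at our approved fill rate, with death confirmed by an approved method that spares the neck. Starting with young mice, I will establish a repeatable response to flow alone, then apply 100 nM acetylcholine separately and score the percentage responding to each.

If the unit needs to use pentobarbital, I will note its brand, manufacturer, batch and excipients, and compare its flow responses with those after CO₂ in a few animals before committing any old mice.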